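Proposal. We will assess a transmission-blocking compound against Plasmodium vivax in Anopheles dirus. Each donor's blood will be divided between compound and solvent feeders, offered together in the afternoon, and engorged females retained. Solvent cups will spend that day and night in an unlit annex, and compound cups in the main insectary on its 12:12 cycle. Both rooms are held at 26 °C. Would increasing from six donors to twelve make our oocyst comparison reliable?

Review. Variation between donors would ordinarily be my concern, but splitting each sample takes care of it.

What troubles me is that every replicate repeats the same allocation of rooms. Replication shrinks random error while preserving any bias built into the layout. If the unlit annex favours infection, twelve donors will simply give a more convincing overestimate of blocking, and no model could separate room from compound.

This is a suspicion for your species pair. It rests on limited evidence from Anopheles coluzzii with P. falciparum, in which darkness around the meal raises oocyst prevalence and intensity by an unknown mechanism. Synchronised feeding and selecting engorged females do not reliably remove that effect.

Before adding donors, put both treatments in each room and enclose all cups identically, from three hours before feeding until about 18 hours after. Extra dark and lit solvent cups, sharing one incubator across several feeds, should show whether your system responds too.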